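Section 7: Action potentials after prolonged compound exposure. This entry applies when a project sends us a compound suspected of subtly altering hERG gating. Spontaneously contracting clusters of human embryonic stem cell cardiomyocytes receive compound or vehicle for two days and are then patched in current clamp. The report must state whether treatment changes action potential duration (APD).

1. Record 1–2 minutes without stimuli or holding current. Pacing can mask a treatment effect, probably by interrupting diastole before voltage differences emerge.
2. Average APD90, take-off potential, upstroke velocity and cycle length over at least ten beats. A depolarised take-off with a slower upstroke suggests a diastolic cause.
3. Pace at 1 Hz, and lower where possible, reporting the fraction captured. Rapid pacing selectively excludes long-APD clusters.
4. Test APD90 in both modes, correcting for two comparisons. Check spontaneous differences at matching cycle lengths, because slower beating itself usually lengthens APD.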